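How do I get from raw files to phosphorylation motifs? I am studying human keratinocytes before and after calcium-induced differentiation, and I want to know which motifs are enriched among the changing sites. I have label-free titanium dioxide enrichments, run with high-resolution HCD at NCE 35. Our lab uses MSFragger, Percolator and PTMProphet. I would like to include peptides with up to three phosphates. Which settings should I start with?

Your motifs depend on what the search identifies, and the biggest choice is to represent phosphate only through labile mass offsets.

At NCE 35, serine and threonine shed most of their phosphate. The usual variable modification search expects fragments that still carry it. A hybrid search covers both outcomes and sounds ideal, yet offsets alone tend to return around 15% more matches in label-free work, or a few percent with TMT. Hybrid only pulls even at about NCE 25. Its extra positional forms probably raise the score cutoff, though that explanation is untested.

1. Remove phosphorylation from the variable modifications entirely.
2. Choose labile mode and set offsets of 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y. Once the phosphates have gone, their combined mass is enough to identify a multiply modified peptide.
3. Activate delta mass localization and add the fragment remainder −18.01056, which is the modification minus phosphoric acid.
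4. Put nothing under diagnostic ions or peptide remainder ions.
5. Leave neutral loss removal enabled, as plain water loss can pass for the remainder.
6. Output mass shifts as variable modifications, rescore with Percolator and filter to 1% FDR.
7. Run PTMProphet in lability mode, because the search cannot resolve multiple sites. Leave out the phosphoric acid neutral loss so that water losses do not misdirect it.

Quantify the confidently localized sites, then test the changing ones for motifs against your detected sites as background.

Expect unique peptides to rise much less than spectrum counts. The evidence is also limited and does not establish better localization. You can check by searching a typical run with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3 at the same FDR. Count peptides and confident sites, and inspect new matches for convincing backbone and remainder ions.

If you later enrich phosphotyrosine, drop the −18 remainder. For electron-based activation, use a conventional or hybrid search.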